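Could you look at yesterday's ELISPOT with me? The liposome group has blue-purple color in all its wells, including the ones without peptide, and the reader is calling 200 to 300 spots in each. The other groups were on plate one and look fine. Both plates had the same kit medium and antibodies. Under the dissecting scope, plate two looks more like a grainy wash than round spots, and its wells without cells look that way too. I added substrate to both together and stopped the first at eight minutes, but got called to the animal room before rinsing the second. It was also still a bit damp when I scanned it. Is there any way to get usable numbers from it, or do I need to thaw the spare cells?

You may be able to rescue it, so rescan before thawing anything. Plate two almost certainly overdeveloped, and scanning it damp made it look worse. The grain in the wells without cells tells you the reader is counting substrate background, so discard the current numbers.

- Remove the underdrain, if there is one, and rinse both sides of the membrane with deionized water. This clears loose precipitate, though bound color will stay. Avoid alcohol or bleach, which can damage real spots.
- Dry the plate overnight in the dark at room temperature. PVDF often lightens considerably.
- Compare peptide, unstimulated and positive control wells under the scope. Real spots are round, with dark centers and fading edges.
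- If you can see them, rescan with higher minimum size and intensity thresholds, until wells without cells read near zero. Check the overlays by eye, then apply those settings to plate one to see how many real spots they lose.

I'd use the numbers if the blanks clear, the unstimulated wells are low, replicates agree and plate one's counts barely change. Record the longer development, and treat small differences between groups cautiously. Simply subtracting the blank counts won't work, because the wash hides real spots as well as adding false ones.

If it fails those checks, or the liposome comparison is a key result, thaw the spares. That group was alone on plate two, so you can't fully separate treatment from development time. Rerun the comparison groups from frozen cells too, since freezing can lower responses. Rest the cells for an hour or two at 37°C, recount live cells, and spread each group across the plates.

For the repeat, pass the substrate through a 0.45 µm filter and develop one plate at a time, for about eight minutes. Keep water beside you so you can stop it in seconds if you're called away.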